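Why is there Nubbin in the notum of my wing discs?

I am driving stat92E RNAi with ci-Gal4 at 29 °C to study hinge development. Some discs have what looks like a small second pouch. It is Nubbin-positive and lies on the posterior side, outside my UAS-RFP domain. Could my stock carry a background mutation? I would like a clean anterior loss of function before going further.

The knockdown itself can do this, so outcrossing is unlikely to help. Stat92E normally limits expression of the ligand Unpaired. Your anterior cells overproduce it, driving posterior JAK/STAT above normal, which can turn notum into wing.

Switch to dominant-negative Domeless, which lacks the intracellular domain. It blocks signalling while trapping Unpaired, so it should spare the neighbours, although inhibition may be weaker. To confirm the explanation, compare posterior 10xSTAT-GFP in both genotypes with the posterior of separate driver-only discs. Expect a clear rise only with the RNAi.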